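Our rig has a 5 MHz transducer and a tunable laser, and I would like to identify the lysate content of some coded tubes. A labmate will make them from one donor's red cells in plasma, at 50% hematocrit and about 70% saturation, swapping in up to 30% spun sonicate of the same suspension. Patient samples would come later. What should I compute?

Best answer: Compute 1 − T/T0, where T is apparent total hemoglobin from fluence- and gain-corrected 700 and 905 nm amplitudes, and T0 comes from that donor's unlysed suspension. Although you'd expect constant hemoglobin, the reading follows intact cells. This estimate, unverified against standard hemolysis assays, can miss small fractions and be ten points off at larger ones.

Your spin might discard hemoglobin, so before patient work, test 30% unspun lysate at assay-confirmed equal hemoglobin, alongside a saline dilution that must read low. If lysate reads low too, recalibrate using unspun standards. Otherwise, quantify hemolysis from the supernatant.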